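Seeing almost no premature skin ridges in fluorescently marked lin-42 mutant worms, one might decide that the mutation hardly affects them. In fact, certain markers suppress the defect, possibly by soaking up a regulatory factor. Normal worms, having no defect to suppress, reveal nothing.

Conversely, yeast lacking the chromatin assembly factor CAF-1 can appear very slow at copying DNA when labelled with EdU, at a dose that normal yeast tolerates. Nobody knows why. In each case, one label has different consequences in the two strains compared.

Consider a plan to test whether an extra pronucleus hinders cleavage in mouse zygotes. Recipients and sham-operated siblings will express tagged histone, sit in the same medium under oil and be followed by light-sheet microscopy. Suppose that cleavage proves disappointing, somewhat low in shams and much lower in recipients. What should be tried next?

Here too, altered and normal specimens meet one observing procedure, and the alteration may change their response to it. The extra pronucleus stands in for the mutation, and imaging for the label. Immature oocytes given extra chromosomes seem to err in the yeast's direction, looking worse when watched. In zygotes this is only a suspicion, but it could turn a mild handicap into an apparent block.

Shared microscope settings do not rule this out, and sluggish shams make checking urgent. Repeat with half of each group injected as before but never filmed, scoring cleavage at a common time. If the unfilmed gap vanishes, with a confidence interval excluding a meaningful effect, report an imaging-dependent failure. Then keep unilluminated zygotes on the stage to distinguish light from chamber conditions, and correct whichever is responsible.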